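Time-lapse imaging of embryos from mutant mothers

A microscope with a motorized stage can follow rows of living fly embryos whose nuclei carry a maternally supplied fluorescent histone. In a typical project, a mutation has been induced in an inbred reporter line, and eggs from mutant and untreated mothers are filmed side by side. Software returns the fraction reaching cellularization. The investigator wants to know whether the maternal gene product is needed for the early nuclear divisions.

Film embryos from heterozygous balancer sisters as well as the untreated parent, and record when each embryo stops. An endpoint fraction merges different failures. An inbred parent may lose many embryos before the first mitosis ends, making a mutant with a later defect look unremarkable. Sisters provide a healthier baseline, but they conceal recessive background defects and, used alone, can overstate the mutation's contribution.

Use the same wild-type fathers throughout, and aim for at least 150 eggs per cross. Read the nuclear cycle about 50 and 90 minutes after laying, retaining eggs that never divide. Compare genotypes by ordinal logistic regression, allowing for time and repeated observations of each embryo, and correct for the three pairwise tests.

Next, use the two controls to identify the stage of any background arrest. Remove embryos stalled there from all genotypes and refit, reporting both analyses and the fractions excluded. A maternal effect is supported when the controls become alike and the mutant remains distinct from both. Background defects are poorly documented, so check each line directly. A mutation acting at the excluded stage requires outcrossing or transgenic rescue.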